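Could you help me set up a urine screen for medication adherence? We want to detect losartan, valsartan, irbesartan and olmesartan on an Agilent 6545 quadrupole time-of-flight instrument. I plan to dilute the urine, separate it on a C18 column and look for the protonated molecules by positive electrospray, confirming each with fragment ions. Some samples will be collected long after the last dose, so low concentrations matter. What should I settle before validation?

Settle the mobile phase additive first, by comparing 0.1% formic acid with 1 mM ammonium fluoride. Formic acid is the customary choice, but on at least one Agilent 6495 triple quadrupole with a Jet Stream source, most sartans give roughly ten times as much [M+H]+ signal with fluoride. Whether your 6545 shares that gain is unknown, even though it comes from the same maker. It deserves a day's work, because a missed drug could make a patient appear nonadherent.

1. Prepare mobile phases with each additive. For 1 mM ammonium fluoride, use 37 mg per liter. Confirm that your column tolerates it, handle it as toxic and keep its waste away from acids.
2. Pool drug-free urine from several donors and dilute it as you would a sample. Spike the diluted pool with all four drugs at 5–10 ng/mL, keeping some unspiked to reveal interferences.
3. Hold the column, gradient and source settings constant. Widen any retention windows, since the peaks may move.
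4. Make three 2 µL injections with formic acid. Flush thoroughly, equilibrate with fluoride and make three more.
5. Using identical mass extraction widths, compare peak area and signal-to-noise for each precursor and its weaker confirming fragment. That fragment plays the part of a triple quadrupole's weaker transition and limits how little drug you can identify.
6. Pick out the drugs that struggle most to meet your required cutoffs. Let their signal-to-noise decide, because a larger peak is little help if the urine background grows with it.

If ammonium fluoride improves signal-to-noise for those limiting drugs, validate the screen with it. Otherwise, validate with formic acid.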